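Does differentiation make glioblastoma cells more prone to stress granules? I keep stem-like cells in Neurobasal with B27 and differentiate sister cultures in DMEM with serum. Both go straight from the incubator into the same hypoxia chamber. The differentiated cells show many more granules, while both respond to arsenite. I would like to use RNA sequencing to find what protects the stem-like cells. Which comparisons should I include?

Granule counts arise from both the cells and the liquid around them, and your groups differ in both. Neurobasal has about 0.23 mM sodium pyruvate, which can inhibit the granule response to hypoxia. DMEM commonly has either 1 mM or none. If your bottle has none, the apparent protection could come from the medium. Responding to arsenite does not exclude this, and antioxidant-free B27 would leave the pyruvate untouched.

Before sequencing, rinse both cultures and give them the same pyruvate-free, high-glucose DMEM with glutamine for an hour. Leave serum out of both for this comparison. Take off half the medium, expose them to less than 1% oxygen for one to two hours, and fix without delay. Count foci carrying two granule markers.

Alongside, test the original media and the shared medium supplemented with 1 mM pyruvate, all with normoxic controls. You need that check because the effect has only narrow experimental support. If the stem-like cells now respond equally, there may be no intrinsic protection to explain. If a gap remains, sequence under these matched conditions.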